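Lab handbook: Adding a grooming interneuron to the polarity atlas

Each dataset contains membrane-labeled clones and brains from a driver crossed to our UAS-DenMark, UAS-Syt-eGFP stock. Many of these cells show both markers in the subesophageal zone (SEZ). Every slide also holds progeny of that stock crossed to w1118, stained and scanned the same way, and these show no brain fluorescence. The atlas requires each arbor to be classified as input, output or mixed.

Classify SEZ arbors by the same rules as any others.

1. Note the blank w1118 progeny in the record. Some stocks of this reporter may produce green SEZ staining without a driver, which would make dendrites appear to have output sites. These flies carry our reporter without Gal4 and show no such signal, so the concern does not apply to this material.
2. Outline each arbor using the membrane-labeled clones. The polarity markers each favor one part of the cell and may not reveal its full shape.
3. Locate both markers in individual optical slices. Flattening the stack can merge fibers that lie at different depths.
4. Enter branches dominated by DenMark as input, those dominated by Syt-eGFP puncta as output, and those carrying both as mixed. Include the SEZ puncta, because dropping them would discard signal that depends on the driver.
5. Describe the assignments as suggested by the labeling. Marker position is anatomical evidence and does not measure transmission.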